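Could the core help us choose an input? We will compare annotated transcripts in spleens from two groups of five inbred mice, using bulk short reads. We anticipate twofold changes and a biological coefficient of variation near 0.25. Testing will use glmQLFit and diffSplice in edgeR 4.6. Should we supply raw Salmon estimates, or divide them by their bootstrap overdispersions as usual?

Rescaling before a usage test can backfire when the adjustment does not suit the model. In satuRn, division can worsen rankings, possibly by disturbing each transcript's share, so that tool takes raw estimates.

Your test, however, is edgeR's. Division restores approximately the negative binomial behaviour it assumes, and your design matches the conditions where diffSplice offers good power and error control.

Take the second option. Import with catchSalmon, divide by overdispersion, then filter, normalise and test. Results across labs are mixed, so look at the routine plot of biological variation against abundance, where ambiguous transcripts should rejoin the trend.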